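The Orc4-R267A mutation is meant to stop yeast's origin recognition complex from hydrolysing ATP while leaving it able to bind DNA. Under stringent conditions, it also loses ATP-stimulated binding, so hydrolysis receives credit for defects that weak binding could explain.

Likewise, ATG2A both joins membranes and passes lipids between them. Mutants intended to stop only the passing can also join poorly, which inflates the evidence that transfer is essential. Both tools remove more than their labels admit.

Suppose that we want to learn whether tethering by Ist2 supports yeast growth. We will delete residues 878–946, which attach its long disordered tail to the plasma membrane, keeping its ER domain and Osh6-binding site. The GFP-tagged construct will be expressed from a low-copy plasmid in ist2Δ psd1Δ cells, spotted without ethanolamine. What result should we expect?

Match the parts.

| Alteration | Intended loss | Possible extra loss |
|---|---|---|
| Orc4-R267A | Hydrolysis | DNA binding |
| ATG2A mutation | Lipid transfer | Membrane joining |
| Ist2 truncation | Tethering | Usable protein |

Poor growth is plausible, but would overstate the evidence for tethering. Ist2[1–877] can mislocalize and seemingly aggregate instead of dispersing through the ER. A replacement anchor rescues it, suggesting that the tail needs both ends attached. Results vary between laboratories, so image yours alongside full-length Ist2 and an ER marker.

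Include a prenylated version to ask whether the native anchor is replaceable. Because it restores tethering too, it cannot show that tethering is necessary. To place Osh6 on untethered ER, pilot residues 704–761 grafted onto another ER protein through about 40 spacer residues. That design is untested, so verify a nuclear ring and Osh6 recruitment before interpreting growth.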